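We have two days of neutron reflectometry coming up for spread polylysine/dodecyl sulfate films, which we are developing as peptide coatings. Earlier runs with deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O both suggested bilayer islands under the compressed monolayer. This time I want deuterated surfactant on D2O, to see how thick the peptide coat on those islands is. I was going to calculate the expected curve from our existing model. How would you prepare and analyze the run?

Prepare for the possibility that you will see no islands. In films of this general type, your new combination can lose all detectable coverage even though each substitution seemed harmless alone. Whether polylysine behaves this way is not established.

Before you travel, simulate all three contrasts from zero coverage to above your current estimate. For the new one, begin by deleting both the bilayer and the peptide beneath it, leaving the peptide attached to the monolayer. Deuterated bilayer nearly matches D2O, so the peptide supplies most of the difference. Choose counting times that distinguish these cases.

Afterward, refine one set of chain, headgroup and bound-peptide parameters, with chains and headgroups equimolar. Use common island thicknesses, but let each contrast choose its own bilayer and lower-peptide fractions, including zero. Try this before altering the bound peptide to rescue one curve, and revert to full sharing unless the improvement is clear.

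If both fractions vanish, report that no extended structures were resolved. That curve then cannot give you a coat thickness. Reserve time for a second film, and run ellipsometry on every isotopic composition.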